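An assay that depends on one part of a molecule undercounts wherever that part is covered.

Vaccine researchers meet this when staining cells for HIV envelope protein. A sugar chain can shield the site that their antibody recognises, so an abundant, properly processed protein barely stains and is rejected.

Biochemists meet it when identifying lipid-anchored proteins by their movement into detergent. Aggregated molecules partly remain in the water and seem to have no anchor, probably because the lipid is tucked inside the clump.

**Exercise**

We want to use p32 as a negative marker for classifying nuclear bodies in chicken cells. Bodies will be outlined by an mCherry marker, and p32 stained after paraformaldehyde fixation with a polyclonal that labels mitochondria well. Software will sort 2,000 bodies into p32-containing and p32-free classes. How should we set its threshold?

**Solution**

The software equates no binding with no protein, which fails if a structure conceals its contents. Like the shielded envelope or buried anchor, p32 within a body could go uncounted, inflating the "free" class.

No threshold can be justified yet. An antibody can detect p32 in mitochondria, nucleoplasm and cytoplasmic clumps but miss it in puncta, for reasons still unknown. Successful anti-mCherry staining would establish only penetration.

First stain cells coexpressing the marker and GFP-p32 without its mitochondrial targeting region, roughly 75 residues, using the same antibody and a far-red secondary. In both channels, divide background-subtracted body intensity by nearby nucleoplasmic intensity. Set a threshold only if antibody enrichment tracks GFP enrichment, including in weak expressers. If not, label unstained bodies "undetermined".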